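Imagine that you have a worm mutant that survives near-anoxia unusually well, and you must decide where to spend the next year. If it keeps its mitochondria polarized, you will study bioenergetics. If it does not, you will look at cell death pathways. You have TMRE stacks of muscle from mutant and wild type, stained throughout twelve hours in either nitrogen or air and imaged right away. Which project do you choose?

Most of us would project each stack, threshold it and compare mean brightness. The flaw is that after hypoxia, TMRE lights up mitochondrial protein aggregates as well as polarized mitochondria, even in wild type. Projection and thresholding both favor those bright dots. If dots fill a tenth of your mask at triple brightness, they add a fifth to the mean. A mutant that simply makes fewer aggregates could then look less polarized, and you could spend your year on the wrong project.

So go back to the raw stacks and make sure that they are unsaturated and resolve dots within mitochondria. Subtract a constant background from matched unstained worms, and work in single focused slices. Draw a generous mitochondrial mask, ideally from a marker independent of potential, because the dim mitochondria are the ones you most need.

Now comes the step that matters most. Find the compact spots that outshine the mitochondrion beside them. Tune size, roundness and contrast against images marked blind, and freeze those settings for all four groups. Grow each spot by about one resolution width and take it out. Compute the median of what is left in each worm, and normalize to the same strain in air that day. Keep dots per field and the fraction of area removed as their own results. Projections are fine for that counting.

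We don't know the true size of this bias, or whether aggregate staining depends on potential, so test your answer. Overlays should show little removed in air. Rerun without exclusion and with other settings. Try the detector on an aggregate reporter strain, since polarized fragments can fool it. Confirm that FCCP abolishes the signal you kept, and note whether the dots stay.

Then decide. If the mutant retains more signal outside the dots, you have grounds for bioenergetics. If only the dot count differs, your lead is aggregation.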